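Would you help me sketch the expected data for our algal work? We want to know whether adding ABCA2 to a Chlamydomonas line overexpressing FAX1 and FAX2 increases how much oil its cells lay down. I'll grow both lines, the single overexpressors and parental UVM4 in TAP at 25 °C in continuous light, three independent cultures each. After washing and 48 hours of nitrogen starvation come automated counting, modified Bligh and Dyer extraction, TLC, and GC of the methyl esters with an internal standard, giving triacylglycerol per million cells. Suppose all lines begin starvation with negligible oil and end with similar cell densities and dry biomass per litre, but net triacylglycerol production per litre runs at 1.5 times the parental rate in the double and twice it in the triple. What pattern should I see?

The extraction recovers total lipid, TLC separates triacylglycerol from membrane lipids, and GC quantifies its fatty acids against the internal standard. Dividing by the cell count gives oil per million cells. Because every line starts with negligible oil and starves for the same 48 hours, the final value is simply net production rate per litre, multiplied by time and divided by final cell density.

A per-cell figure could flatter a line whose cells were merely heavier. Here, though, similar cell densities and similar dry biomass per litre mean similar average mass per cell, so size cannot account for a 1.5-fold or twofold difference. Oil as a share of dry weight will follow the same ratios.

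Setting UVM4 to 1, you should see about 1.5 in the FAX1/FAX2 double and about 2 in the triple. For illustration, if the parent gave 10 µg per million cells, the double would give about 15 µg and the triple about 20 µg, with the three cultures scattered around each mean. TLC bands loaded from equal cell numbers should strengthen in that order, as should the summed methyl ester peaks relative to the standard. Your assumptions do not fix where the single overexpressors will fall.

The comparison that answers your question is triple against double: adding ABCA2 gives about one-third more oil per cell.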